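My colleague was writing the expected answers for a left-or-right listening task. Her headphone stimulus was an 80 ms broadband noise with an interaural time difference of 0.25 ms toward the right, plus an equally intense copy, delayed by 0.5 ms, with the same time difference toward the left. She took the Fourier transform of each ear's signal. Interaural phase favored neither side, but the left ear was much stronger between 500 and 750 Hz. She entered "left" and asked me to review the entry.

The spectrum is correct, but the entry should read "right," the leading side. One band cannot settle where a broadband sound is heard.

She should plot both ears' gains over the entire stimulus bandwidth. With delay D and interaural time difference T, the lead-side gain at frequency f is 2|cos(πf(D+T))| and the lag-side gain is 2|cos(πf(D−T))|. Her chosen band happens to contain a right-ear notch near 667 Hz. Near 1,333 Hz the right ear is the stronger one, and the advantage keeps changing sides above that. Alternating level differences appear to exert little net pull. Her answer would hold for a 0.25 ms delay, because with D equal to T the left ear is never weaker.

Neutral phase also does not mean that timing is uninformative. Within each cochlear band, the noise swells and fades. Momentary time differences tend to point to the lead during swells and to the lag during fades, and a whole-signal transform merges the two. Listeners plausibly emphasize the swells, which would explain why the overlap itself favors the lead. That mechanism is unproven, but she can check the predicted sides by piloting both delays.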